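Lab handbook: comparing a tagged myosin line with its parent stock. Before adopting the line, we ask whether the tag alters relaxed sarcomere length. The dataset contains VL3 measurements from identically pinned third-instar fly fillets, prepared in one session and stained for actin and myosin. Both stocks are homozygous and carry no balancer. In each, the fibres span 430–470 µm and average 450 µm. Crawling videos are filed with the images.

Use the ordinary comparison of larval means for this dataset. That comparison misleads when one genotype supplies smaller animals, because sarcomeres lengthen with growth even among third instars. One then has to restrict the same muscle to a shared fibre-length window. Here the fibres already have the same range and mean. The expected bias is the slope of sarcomere length on fibre length multiplied by the gap in mean fibre length, and that gap is zero.

1. Keep every technically sound fibre. Trimming by length would discard information without removing any bias.
2. Use the parent stock as the control. Tubby would disqualify it by shortening sarcomeres, but there are no balancer siblings here.
3. Measure across a run of consecutive sarcomeres and divide by their number, with genotype concealed. A long run reduces the error from placing the endpoints, and blinding prevents selective choice of regions.
4. Calculate one average for each larva. Fibres from one animal share its history and dissection, so they are not independent replicates.
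5. Compare the stocks with Welch's t-test and give the difference with its confidence interval. The interval shows how large an effect of the tag remains plausible, against a normal length of about 8.5 µm.
6. If the stocks differ, review the videos and the myosin channel. Reduced contraction can lengthen sarcomeres indirectly, and the change may involve the A-band as well as the I-band.
7. Report the fibre lengths beside the result, so that readers can see why no adjustment was needed.

Published experience with the size relationship is mixed. When you move to other stocks, muscles or stages, check it by plotting the two lengths against each other. For the present samples, the plain comparison stands.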